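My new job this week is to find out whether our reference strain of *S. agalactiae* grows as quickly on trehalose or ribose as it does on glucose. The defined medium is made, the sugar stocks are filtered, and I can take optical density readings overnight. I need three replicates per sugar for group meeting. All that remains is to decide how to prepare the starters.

A growth curve in defined medium can reflect a changing genotype, because mutants of the fatty acid synthesis repressor FabT can build up within one to three overnights. Acclimating my starters could therefore inflate the supposed wild-type rates.

I'll raise them in Todd Hewitt, rinse twice in sugar-free medium, and let them adjust in the assay itself, fitting after the first couple of doublings. Whether my strain is prone to this is uncertain, so I'll sequence *fabT* from the starting and finished populations and distrust any curve whose trace shows new peaks.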